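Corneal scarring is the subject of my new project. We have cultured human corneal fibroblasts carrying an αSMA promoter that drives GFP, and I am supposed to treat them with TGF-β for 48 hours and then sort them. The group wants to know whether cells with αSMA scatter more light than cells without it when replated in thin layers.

A hasty result could call my non-green layer αSMA-negative when it holds most of the cells with the protein. In one αSMA-GFP mouse line, green heart cells mostly contain αSMA four days after infarction, yet about four in five αSMA-positive cells lack GFP. Agreement in my cultures is unknown. I will co-stain an unsorted 48-hour sample for αSMA and a fibroblast marker. Among fibroblasts, I will calculate the share of green cells containing αSMA and the share of αSMA-positive cells showing green. I will sort at 48 hours if both are high, and otherwise try a later day.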